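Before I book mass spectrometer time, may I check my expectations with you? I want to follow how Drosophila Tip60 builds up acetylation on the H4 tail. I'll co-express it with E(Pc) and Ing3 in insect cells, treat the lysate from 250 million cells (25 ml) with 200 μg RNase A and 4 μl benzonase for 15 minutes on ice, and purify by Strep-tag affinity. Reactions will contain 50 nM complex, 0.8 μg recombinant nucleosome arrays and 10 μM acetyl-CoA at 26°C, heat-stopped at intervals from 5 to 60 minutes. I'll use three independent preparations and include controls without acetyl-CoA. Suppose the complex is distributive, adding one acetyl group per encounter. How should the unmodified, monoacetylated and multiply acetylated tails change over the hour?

The usual distributive model comes from purified enzymes acting on uniform, initially unmodified substrates. It assumes that all tails start alike and are comparably accessible. Recombinant arrays broadly satisfy this, but a chromatin-binding complex from insect cells could bring along host H4 that is already acetylated. To distort the curves, that H4 would have to be a sizeable fraction of the roughly 12 pmol supplied. This is unlikely after nuclease treatment and affinity purification, and the controls without acetyl-CoA would reveal it.

Residual nucleic acid could also compete with the arrays, since digestion on ice may be incomplete. However, purification removes most fragments, and the remainder would mainly slow a distributive enzyme without changing the order of products.

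Unmodified tails should therefore decline steadily. Monoacetylated tails should rise first, then peak and fall if the reaction proceeds far enough, while di-, tri- and tetra-acetylated tails appear with successively longer lags. For four equivalent, independent lysines, the monoacetylated fraction peaks near 42%, with about 32% unmodified and 26% multiply acetylated. Site preferences will shift those figures, and the rate determines whether the peak falls within the hour. Abundant highly acetylated tails alongside a large unmodified pool, with few intermediates, would instead suggest processivity.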